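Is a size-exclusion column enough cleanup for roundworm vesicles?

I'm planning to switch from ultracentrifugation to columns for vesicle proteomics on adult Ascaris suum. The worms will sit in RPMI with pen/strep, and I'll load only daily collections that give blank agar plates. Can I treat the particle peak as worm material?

Your medium has no ciprofloxacin. Ascaris cultures need it to keep mycoplasma out, though that has received only passing mention. Mycoplasma separate with vesicles, so don't rely on the column to remove them, and blank plates won't tell you they're absent.

Check each day's collection with a mycoplasma kit as well as agar. If one is positive, hold it back and confirm by PCR. Then try fresh worms, washed and cultured with ciprofloxacin, penicillin, streptomycin and amphotericin B, and check again. Add the ciprofloxacin now, and load only collections that pass both tests.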